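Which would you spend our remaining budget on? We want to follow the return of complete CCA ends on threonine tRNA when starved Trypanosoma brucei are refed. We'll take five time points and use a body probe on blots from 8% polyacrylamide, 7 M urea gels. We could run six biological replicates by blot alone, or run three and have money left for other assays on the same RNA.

Replication improves precision, but your blot leaves the identity of two close neighbours to their running order. When lengths barely differ, other properties, possibly residual folding, can decide that order, and they will do so in every repeat. Taking your slower band as the complete tRNA, you would conclude six times over that feeding destroys tails.

Run three. On this gel, the threonine tRNA that has lost CCA sits above the intact one despite being three nucleotides shorter, so repair appears as loss of the upper band. Spend the savings on reading the 3′ ends. Ligate an adapter to deacylated RNA with a splint needing full CCA, which should shift only the lower band. Also sequence starved and refed samples, allowing for CCA being absent from the genome. Tailless reads should decline along with the upper band, though the percentages needn't match exactly.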